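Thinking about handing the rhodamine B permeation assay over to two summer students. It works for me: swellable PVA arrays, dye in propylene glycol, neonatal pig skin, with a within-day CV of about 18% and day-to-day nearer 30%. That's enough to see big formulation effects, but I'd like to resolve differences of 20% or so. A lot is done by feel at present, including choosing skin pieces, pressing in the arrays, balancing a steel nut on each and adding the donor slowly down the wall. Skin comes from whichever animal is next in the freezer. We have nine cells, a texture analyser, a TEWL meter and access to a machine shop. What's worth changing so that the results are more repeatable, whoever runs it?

The biggest gain will come from comparing formulations within the same animal and run. If your 30% includes the within-day scatter, about 24% comes from animal and day, and this design largely cancels it. I'd make these changes, in order:

1. Use one piglet per run, put a reference formulation in every run, and randomise pieces and cell positions. Analyse log-transformed results with run as a block.
2. Standardise the skin. Use one body region, thaw it once and record its thickness. Equilibrate for 30 minutes, blot, and measure TEWL before insertion. Set rejection limits from your first 20 to 30 good pieces.
3. Insert with the texture analyser, using a flat probe and fixed backing. Start around 30 N for 30 seconds, adjusting to match your results by hand. A spring applicator is better if transferring the skin disturbs the arrays.
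4. Have the shop replace the nuts with rigid, open stainless grids that clamp into the cell, over a spacer ring around the array to allow swelling. Under liquid, a loose weight can let the needles lift out before they swell. Start with both parts 0.5 mm thick and pilot them against your nut, since your PVA may need a different gap. The needles should finish swollen and embedded.
5. Add a fixed donor volume with a positive displacement pipette, since propylene glycol is viscous, at a set time after insertion. Cover the cells, because it also absorbs water.
6. Weigh and inspect the arrays, use one batch per comparison, and store them with desiccant.
7. Measure each cell's volume, confirm 32 °C at the skin, and check for bubbles at every sample. Protect the dye from light and run fresh standards in receptor fluid.

At an 18% CV, detecting a 20% difference with 80% power takes roughly 14 cells per formulation, or three to four runs with two formulations. At 12%, about seven would do, though I'd still use three animals.

Before the handover, film yourself doing a run and write a one-page checklist. Then have each student run three reference cells alongside three of yours on the same skin, which will expose any steps that still depend on feel.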